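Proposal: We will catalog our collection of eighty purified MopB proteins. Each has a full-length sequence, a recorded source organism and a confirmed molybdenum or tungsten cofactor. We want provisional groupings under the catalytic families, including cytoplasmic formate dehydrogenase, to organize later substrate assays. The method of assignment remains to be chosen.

Review: Grouping by sequence can place a noncatalytic protein among enzymes, because a conserved fold outweighs a lost metal ligand in the score. Genome surveys suffer from this when the complex I subunit NuoG is counted as formate dehydrogenase, even with NuoG references available.

For that to happen, cofactor-less proteins must be among those being sorted. All eighty of yours carry the cofactor, so the collection contains no NuoG or similar scaffold to misplace. Screening ligand residues to remove them would accomplish nothing.

A standard similarity search is suitable. Compare each sequence with characterized catalytic references, enter the best match as its provisional family, and arrange the substrate assays accordingly.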